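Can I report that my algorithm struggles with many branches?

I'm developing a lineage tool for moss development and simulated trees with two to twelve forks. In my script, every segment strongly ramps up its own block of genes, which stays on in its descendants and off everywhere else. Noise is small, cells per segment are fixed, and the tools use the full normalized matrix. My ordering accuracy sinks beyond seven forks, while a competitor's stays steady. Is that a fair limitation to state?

The usual reading blames the algorithm, which can mislead when a simulator lets branches wander back towards earlier ones. That happens in Splatter's paths mode, where extra forks bring false shortcuts that hurt some tools disproportionately.

Your segments, however, each switch on a private gene block, so every branch heads in a new direction and cannot fold back. There is also no dimensionality reduction to squash them together. Go ahead and plot accuracy against fork count, and state that your tool handles large trees less well under these conditions.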